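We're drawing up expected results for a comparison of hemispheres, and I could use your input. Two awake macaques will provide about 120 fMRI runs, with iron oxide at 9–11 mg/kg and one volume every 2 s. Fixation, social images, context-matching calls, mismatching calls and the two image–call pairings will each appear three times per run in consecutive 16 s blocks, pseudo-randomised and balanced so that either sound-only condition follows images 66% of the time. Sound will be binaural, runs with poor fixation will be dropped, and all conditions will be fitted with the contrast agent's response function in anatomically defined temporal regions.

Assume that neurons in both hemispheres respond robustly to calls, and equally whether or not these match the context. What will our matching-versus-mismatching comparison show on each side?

You should see no reliable matching-versus-mismatching difference in either hemisphere, and no hemisphere-by-context interaction, although both call types will give clear responses against fixation on both sides.

Equal neural activity produces equal blood volume changes, which cancel in the subtraction. The iron oxide response is slow enough to spill from one 16 s block into the next, so preceding images could bias the result if they came before one call type more often. Here both follow images 66% of the time, and your response function models that tail, so any remaining carryover is shared. Expect estimates scattered around zero on each side.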